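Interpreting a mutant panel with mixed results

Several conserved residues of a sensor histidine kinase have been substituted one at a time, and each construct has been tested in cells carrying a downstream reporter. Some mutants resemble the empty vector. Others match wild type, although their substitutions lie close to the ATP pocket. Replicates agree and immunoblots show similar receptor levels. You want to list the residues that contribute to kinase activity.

Possible cause: The mutants that match wild type may be healthy, or they may be weak enzymes that still supply enough phosphate for a complete response. The reporter cannot separate these cases, so reading it at face value undercounts important residues. Neither blotting nor further replication reveals the missing activity.

Remedy: Measure autophosphorylation directly.

1. Confirm that the reporter was read under kinase-favoring conditions and that defective mutants contain receptor.
2. Purify the variants, normal-looking ones first. Include wild type and a negative control whose phosphoaccepting histidine is changed to alanine. If the kinase has its own receiver domain, change the accepting aspartate to alanine in every construct to block onward transfer.
3. Run a wild-type time course with [γ-32P]ATP to find the linear range. Slow enzymes can catch up at late endpoints.
4. Label equal amounts of each protein over that range and separate by SDS-PAGE. Quantify the autoradiograph and Coomassie stain from at least three runs.
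5. Plot background-subtracted label per protein against time. Relative activity is the mutant slope divided by the wild-type slope.
6. Set a cutoff beyond the variation among wild-type preparations, starting from an arbitrary 0.5, and report both assays.

| Reporter | Labeling rate | Conclusion |
|---|---|---|
| Normal | Low | The residue matters, but cells mask the defect. |
| Normal | Normal | It is unimportant under these conditions. |
| Defective | Low or absent | It is important. |
| Defective | Normal | Test phosphotransfer, phosphatase activity and localization. |

If doubt remains: Make no call when the confidence interval crosses the cutoff. Examine weak variants for aggregation by size-exclusion chromatography. When a variant works in cells but shows no labeling, suspect purification damage or poor assay sensitivity. If the protein cannot be assayed, describe normal-looking mutants as sufficient for reporter control, with their kinase contribution undetermined.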